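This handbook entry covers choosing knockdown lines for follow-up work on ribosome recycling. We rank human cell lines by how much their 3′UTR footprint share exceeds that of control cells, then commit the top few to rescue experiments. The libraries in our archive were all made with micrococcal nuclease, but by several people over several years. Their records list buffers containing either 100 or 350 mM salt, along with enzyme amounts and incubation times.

Rank each line only against controls with matching salt and digestion.

1. Group libraries by salt, dose and time. High salt preserves 3′UTR footprints instead of washing them away, while heavier digestion depletes them, so mild 350 mM preparations can mimic recycling defects.
2. Confirm matches using footprint lengths, 18S rRNA share and gradients, because equal units can cut unequally.
3. Remake unmatched candidates beside controls before starting rescues, since their ranks may reflect handling.
4. Titrate nuclease on split control lysate at both salts, because experience elsewhere is mixed and the effect needs checking here.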